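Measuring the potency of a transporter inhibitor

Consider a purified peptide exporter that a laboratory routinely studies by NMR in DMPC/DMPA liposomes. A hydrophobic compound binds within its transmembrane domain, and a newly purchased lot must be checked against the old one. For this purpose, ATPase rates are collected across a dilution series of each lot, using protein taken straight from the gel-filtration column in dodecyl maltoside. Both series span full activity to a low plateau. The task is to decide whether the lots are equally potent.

Begin by establishing what surrounds the protein during the assay. In liposomes made of short, saturated lipids, a compound that reaches its pocket through the bilayer can appear much weaker than in native-like lipids, possibly because it penetrates poorly. Such samples warrant titration in both mixtures. Here the protein is in detergent micelles, so there is no bilayer to penetrate, and a standard dose-response comparison is appropriate.

Subtract the enzyme-free background and divide each rate by its matched solvent control. Fit each lot to

A = B + (1 − B)/[1 + (C/IC50)^h],

where A is relative activity, B is the lower plateau, C is inhibitor concentration and h is the slope factor. Keep protein, ATP, detergent and preincubation time identical, since each can affect apparent potency. Repeat with independent dilutions, then calculate the ratio of the two IC50 values and its confidence interval. Accept the new lot if that interval lies within the laboratory's predefined tolerance.

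Report the values as potencies in detergent. No reconstitution is needed to compare the lots.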